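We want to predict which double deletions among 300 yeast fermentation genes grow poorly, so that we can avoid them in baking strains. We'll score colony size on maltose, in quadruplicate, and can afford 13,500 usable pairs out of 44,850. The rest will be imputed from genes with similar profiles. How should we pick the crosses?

You'll be judging resemblance between records that are mostly blank. Two records can be compared only where both have entries, and with randomly placed entries, that overlap shrinks with the square of coverage. At your 30%, two genes would share about 27 partners. This probably makes neighbor selection noisy, so sick combinations could be predicted healthy.

With half or more of a map unmeasured, a random reference panel can impute better than scattered pairs. Labs' results are mixed, so first mask a comparable dense map repeatedly to 30% under both designs. If the panel wins, draw 47 genes at random and cross each with every other gene, including fellow members. That takes 12,972 pairs and gives the other genes 47 common partners. Spend the remaining 528 on random pairs outside the panel, withhold them from all similarity and feature calculations, and correlate their scores with your predictions.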